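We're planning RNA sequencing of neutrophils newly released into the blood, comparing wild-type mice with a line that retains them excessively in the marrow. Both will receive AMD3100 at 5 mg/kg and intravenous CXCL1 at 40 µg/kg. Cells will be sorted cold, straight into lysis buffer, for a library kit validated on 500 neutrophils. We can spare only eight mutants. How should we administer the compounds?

Neutrophils' low RNA content would be most people's first thought, but a kit validated on so few cells answers it. I would spend the planning time on the fact that you are stacking two interventions in each animal. When their useful actions complement each other, it feels natural to apply them together. Unwanted actions can combine too, however, and testing each compound separately cannot show that.

For you, one compound loosens marrow retention and the other draws cells out, so a joint injection looks efficient. It could instead kill scarce mutants and their controls before you sort a cell. Those doses can bring rapid death when given simultaneously, in wild-type mice as well. We don't know the reason, and the record is sparse and uneven across labs, so treat it as a possibility to guard against.

Administer AMD3100, let 20 minutes pass, and only then inject CXCL1. That sequence has produced no evident ill effects. Check it by your intended routes in a few wild types, and then in one or two mutants. Decide humane endpoints first, keep the animals in sight after the second injection, and stop to rethink if any is distressed. Small bleeds before dosing and at one, two and three hours will tell you when to collect.

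Wild types should reach about 10 to 14 times baseline, approximately the two separate effects added together. Retention mutants may rise about 40-fold, but from a low start, so plan the sort from absolute counts, and keep the same 20-minute gap for both genotypes.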